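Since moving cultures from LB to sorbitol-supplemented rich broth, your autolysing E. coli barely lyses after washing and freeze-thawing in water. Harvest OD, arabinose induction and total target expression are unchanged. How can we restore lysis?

My best bet is that sorbitol carryover is osmotically protecting the cells, or that growth in the new broth has made their envelope harder to break. Returning to LB is the simplest fix.

If you need sorbitol, drain the pellet thoroughly, wash twice in sorbitol-free buffer and resuspend in at least ten pellet volumes of water. Freeze completely, thaw and allow 15 to 30 minutes at 37 °C, if your target tolerates it.

Normal target expression doesn't prove the lysis enzyme was made, and glucose in rich broth can repress arabinose induction. Test aliquots with 0.1% Triton X-100, alone or with 0.2 mg/mL lysozyme. Rescue by Triton suggests poor membrane disruption, whereas needing lysozyme suggests too little endolysin. Use whichever works, adding magnesium and DNase afterwards, with sonication as your fallback.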